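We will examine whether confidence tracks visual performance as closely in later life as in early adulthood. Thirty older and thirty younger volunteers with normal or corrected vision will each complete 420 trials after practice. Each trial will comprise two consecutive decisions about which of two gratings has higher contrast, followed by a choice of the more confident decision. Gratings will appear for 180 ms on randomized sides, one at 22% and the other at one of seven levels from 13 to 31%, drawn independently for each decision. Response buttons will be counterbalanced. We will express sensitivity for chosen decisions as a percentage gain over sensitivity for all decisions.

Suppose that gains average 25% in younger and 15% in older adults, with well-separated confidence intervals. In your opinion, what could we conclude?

The main thing I would weigh is that everyone sees the same contrasts, while older adults will probably discriminate them somewhat less well. Expressing the gain relative to each person's overall sensitivity removes the simple scaling effect, although a little dependence remains because the stimuli span a different range relative to each person's noise. For an ideal observer who picks the decision with stronger evidence, the gain is roughly 40% when all trials are very hard and rises only to around 55% when the range is wide. A moderate age difference in threshold should therefore move it by a few points, well short of your ten. It would matter more if many older participants were near chance even at the extremes, which their psychometric functions would readily show.

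Memory is another possibility, since the first decision must be retained while the second is made. However, that means holding one impression for a few seconds, which is well within the capacity of healthy older adults. A much stronger tendency to choose the second decision would reveal a problem, but I would not expect this load to explain the gap. General caution or overconfidence is also no explanation, because choosing between two decisions cancels a person's overall confidence level.

I would conclude that confidence tracks visual performance in both groups, but less closely in the older one. Both can identify their more reliable decisions, and older adults obtain about three fifths of the relative benefit that younger adults do. That supports lower average metacognitive efficiency in later life for this contrast task. Report baseline sensitivities alongside the gains, and describe it as an age-group difference, since the design does not identify its mechanism or follow decline within individuals.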